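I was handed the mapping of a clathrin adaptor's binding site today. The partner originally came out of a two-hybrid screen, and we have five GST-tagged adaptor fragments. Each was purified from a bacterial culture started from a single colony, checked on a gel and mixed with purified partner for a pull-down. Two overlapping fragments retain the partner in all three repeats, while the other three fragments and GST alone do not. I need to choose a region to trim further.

Most people would start with the overlap, and so will I. Single colonies would worry me if these negatives came from yeast reporter patches, where a true interaction may show in only a small minority of co-transformants and I would score 50–100 separately. But these colonies merely supplied protein. Binding was measured between purified components, so there was no rare responding colony to miss. I will check that loading was comparable, record the three negatives as undetected under these conditions, and design shorter constructs across the shared region.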